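Plate assays are meant to reveal which sugars a protein recognises. Each sugar is displayed on a carrier molecule, and one that binds on one carrier can score negative on another, possibly because it is harder to reach.

Similarly, a peptide shortened for T cell assays can keep its entire binding core and still lose potency, perhaps because the discarded flank stabilised its presentation. Both readouts depend on what surrounds the recognised part.

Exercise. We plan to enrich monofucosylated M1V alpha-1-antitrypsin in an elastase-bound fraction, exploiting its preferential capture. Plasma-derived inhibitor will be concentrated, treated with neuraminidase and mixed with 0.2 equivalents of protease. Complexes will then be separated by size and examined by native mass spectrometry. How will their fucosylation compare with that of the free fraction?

Solution. The selected feature is retained while its neighbours are removed, which can disable it if they mediate its action. Sialic acids stand where the carrier and flank did, so enrichment may fall short.

For M1V, expect no enrichment of the mono- over the non-fucosylated form. Core fucose survives neuraminidase, but its advantage, probably exerted through the sialylated tips, is wholly lost.

Perform the capture with untreated inhibitor. Before scaling up, compare it with a desialylated aliquot at the same protease dose in three independent runs, calculating complex-to-free ratios for peaks 146 Da apart. Only the untreated aliquot should favour fucose, and any other variant needs its own test.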